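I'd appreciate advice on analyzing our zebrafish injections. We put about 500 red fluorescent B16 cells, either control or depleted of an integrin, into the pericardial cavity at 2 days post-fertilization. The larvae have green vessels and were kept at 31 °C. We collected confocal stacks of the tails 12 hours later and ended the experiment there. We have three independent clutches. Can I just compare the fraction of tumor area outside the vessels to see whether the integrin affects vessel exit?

Your images were taken 12 hours after injection, when the larvae were only about two and a half days old, and that makes the direct comparison appropriate. Single endpoints cause trouble when burden is followed over days, especially in yolk, where cells may fail to expand or may grow and then drop at around 5 to 6 days post-fertilization. Your pericardial grafts were scored well before that age and before substantial division. You need no daily growth curve, second site, or dexamethasone arm.

1. Code the files so the scorer cannot tell the groups apart.
2. Apply the same tail boundaries and thresholding rule throughout.
3. Use the vessel channel and individual slices to classify tumor signal as inside or outside.
4. Divide extravasated area by total tail tumor area for each larva. List larvae with no tail cells separately, because their ratio is undefined.
5. Compare groups while accounting for clutch, and give the difference with a confidence interval.

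Report the result as extravasation at 12 hours. Longer-term graft behavior is inconsistent across labs, so test it yourself before extending the claim to growth.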